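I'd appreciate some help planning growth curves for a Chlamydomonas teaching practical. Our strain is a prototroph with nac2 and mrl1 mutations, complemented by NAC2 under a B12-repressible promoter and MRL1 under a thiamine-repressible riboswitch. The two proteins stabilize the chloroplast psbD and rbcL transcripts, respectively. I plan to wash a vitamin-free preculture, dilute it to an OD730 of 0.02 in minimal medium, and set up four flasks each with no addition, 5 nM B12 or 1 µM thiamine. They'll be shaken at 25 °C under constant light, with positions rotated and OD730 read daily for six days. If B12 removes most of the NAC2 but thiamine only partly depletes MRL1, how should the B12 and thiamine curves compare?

The B12 cultures should grow worst, because losing NAC2 removes photosystem II and minimal medium offers no alternative to photosynthesis. Partial MRL1 depletion leaves some Rubisco, so the thiamine cultures should keep growing.

Could the vitamins themselves shift the curves? They would have to be limiting or toxic, but Chlamydomonas needs neither, tolerates these doses well, and gains negligible carbon from them. The differences can therefore be attributed to your switches.

Expect the B12 curve to rise for a few doublings while existing protein is diluted, then flatten at a low OD. The thiamine curve should lie between it and the untreated control, closer to the control the more Rubisco remains.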